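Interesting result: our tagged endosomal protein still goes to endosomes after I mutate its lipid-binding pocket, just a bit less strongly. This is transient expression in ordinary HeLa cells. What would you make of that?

Most likely the pocket contributes to targeting but isn't the only thing holding the protein there. Many endosomal proteins combine weak lipid binding with binding to a Rab or another partner, so a modest drop is quite plausible. I wouldn't conclude that the lipid is dispensable yet, though.

The main catch is that your HeLa cells still have the wild-type protein. If yours dimerises or joins an oligomeric coat, the mutant can ride along with the endogenous copy. The mutation may also leave some affinity, particularly if it's a single alanine substitution, and high transient expression can make weak binding look respectable. A self-associating tag, such as GST or a dimeric or tetrameric fluorescent protein, can do the same by letting several weak sites bind together. If yours is one of these, retest both wild type and mutant with mEGFP or HA, since the tag can mask a defect while the wild type looks normal.

I'd first compare wild type and mutant in dim cells at matched expression, measuring the endosome to cytosol ratio with a mask from an independent marker such as EEA1 or Rab7. Image live if you can, since fixation and permeabilisation can lose cytosolic protein and exaggerate puncta. Check that the mutant's spots really carry the marker, because a destabilised protein can form aggregates. Then repeat after knocking down the endogenous protein, using siRNA against the 3′ UTR if your construct lacks it. If the mutant now goes cytosolic, it was being carried by the wild type.

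If it stays, remove the lipid. Assuming that's PI3P, treat with 1 µM VPS34-IN1 for 30 to 60 minutes, with a 2xFYVE probe to confirm depletion. If the mutant stays put, you have good evidence for a second anchor, and truncations are the way to map it. If it falls off, either the pocket still works or a partner itself depends on PI3P. Liposome binding with the purified wild-type and mutant domains will separate those, and a charge reversal may give you a cleaner mutant.

It's also worth testing whether the mutant rescues the knockdown. A protein can reach the right compartment and still need lipid binding to stay long enough, or sit in the right orientation, to do its job.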